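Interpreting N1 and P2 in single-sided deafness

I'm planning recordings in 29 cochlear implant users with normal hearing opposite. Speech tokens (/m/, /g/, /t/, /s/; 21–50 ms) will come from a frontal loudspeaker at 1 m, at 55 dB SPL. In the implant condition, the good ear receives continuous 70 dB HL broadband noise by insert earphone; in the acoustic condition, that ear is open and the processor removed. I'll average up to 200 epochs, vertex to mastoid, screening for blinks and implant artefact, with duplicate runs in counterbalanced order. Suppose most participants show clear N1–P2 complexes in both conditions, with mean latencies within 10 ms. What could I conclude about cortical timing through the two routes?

The comparison depends on the implant-condition response really coming through the implant, so consider whether the good ear could still hear the tokens. Speech at 55 dB SPL is roughly 35–45 dB HL, and the insert tip attenuates it further, while the 70 dB HL noise enters the canal directly. The tokens therefore lie tens of decibels below the masker. Even a barely audible token would evoke a small, late response, unlike the clear, similarly timed complexes described. The masking is ample, and your artefact screening and duplicate runs support a neural origin.

You could conclude that the implant route evokes cortical responses to these speech sounds in most participants, with average N1 and P2 timing close to that of the normal ear under these listening conditions. Report the paired differences and confidence intervals for each peak and token to show how close the agreement is. At the group level, cortical detection of speech onset has broadly similar timing through the two routes.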